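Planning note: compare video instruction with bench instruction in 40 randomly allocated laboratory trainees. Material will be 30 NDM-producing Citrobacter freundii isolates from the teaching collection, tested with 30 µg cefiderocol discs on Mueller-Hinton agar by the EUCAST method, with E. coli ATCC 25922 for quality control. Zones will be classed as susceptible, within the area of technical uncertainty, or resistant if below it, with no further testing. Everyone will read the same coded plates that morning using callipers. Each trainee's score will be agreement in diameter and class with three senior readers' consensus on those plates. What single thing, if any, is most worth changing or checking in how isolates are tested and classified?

The score records how closely a trainee's calliper reading and class match the seniors' on the same plate. I need to know whether anything besides instruction could open a gap between the groups or hide one.

Cefiderocol testing is sensitive to iron, and disc results vary with agar and disc manufacturer. Iron-depleted medium is required for broth microdilution, however, while ordinary Mueller-Hinton agar is correct for EUCAST discs. The control strain will reveal gross faults, and any remaining shift in zone size is shared by every reader.

NDM producers often lie near the breakpoint, so some disc classifications may disagree with the MIC. That would matter for treating patients or reporting resistance rates. Here, a zone that misrepresents the MIC is still a valid object to measure, and the uncertain category is an allowed answer. Confirmatory testing would not change anyone's score.

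Could the plates conceal a difference in skill? If nearly all fell well within one class, class agreement would be high regardless of teaching. If many sat on a boundary, a millimetre of ordinary error would flip calls. Diameter agreement remains informative in both cases, and 30 NDM producers are unlikely all to grow up to the disc. Inner colonies and indistinct edges may cause disagreement, but handling them is part of the skill being taught, and a consensus of three limits individual quirks.

The uncertainty range can overlap the formal breakpoint, but the plan treats it as its own class, with resistance below it, so everyone applies the same rule. Zones should change little over one morning after full incubation, and coding prevents readers from relying on isolate identity.

I find little risk that the testing or classification will distort the comparison between video and bench instruction. I would change nothing and run it as planned.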